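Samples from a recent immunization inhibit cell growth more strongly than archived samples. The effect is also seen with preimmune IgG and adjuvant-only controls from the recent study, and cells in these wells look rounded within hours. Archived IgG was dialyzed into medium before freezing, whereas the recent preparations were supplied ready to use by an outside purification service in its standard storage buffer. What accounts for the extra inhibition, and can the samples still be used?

The likeliest cause is a preservative in the service's storage buffer, most probably sodium azide. Inhibition by preimmune and adjuvant-only IgG shows that the effect is not antigen-specific, and rapid rounding fits chemical toxicity. The archived samples would have lost any such additives during dialysis.

Ask the service for the full composition, including any ProClin, glycerol or residual acidic elution buffer. Then test their buffer alone at matching volumes, alongside one preimmune sample before and after buffer exchange. Toxicity that follows the buffer and disappears on exchange settles it.

The samples are very likely usable after cleanup:

- Dialyze at 4 °C with a 10 to 30 kDa cutoff against three changes of at least 200 volumes, one overnight, finishing in the medium used for the archived IgG. For small volumes, two passes through spin desalting columns work well.
- Filter through a low-binding 0.22 micron membrane and remeasure IgG, blanking against the final dialysate because medium absorbs at 280 nm. Freeze in aliquots, since the preservative is gone.
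- Retest at equal IgG concentrations beside archived samples, requiring the negative controls to return to baseline.

If toxicity persists, check endotoxin and sterility, and repurify on protein A or G. Repeat the affected assays rather than subtracting the control inhibition, because toxicity and antibody effects need not be additive. For future orders, specify preservative-free PBS.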